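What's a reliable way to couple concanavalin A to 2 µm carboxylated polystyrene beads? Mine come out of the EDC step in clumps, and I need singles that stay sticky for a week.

Use two-step EDC/sulfo-NHS coupling with dilute beads and excess ConA. Clumping usually happens because EDC removes the charge that keeps beads apart, or because sparse protein bridges them. Sulfo-NHS preserves the charge, and washing out the EDC prevents protein crosslinking.

Wash 2.5 mg of beads into 1 mL of 50 mM MES, pH 6. Add sulfo-NHS to 5 mg/mL, then fresh EDC to 2 mg/mL, and rotate for 15 minutes. Wash twice quickly in cold MES with 0.01% Tween-20, spinning at about 3,000 g for three minutes, and bath sonicate briefly.

Add the beads dropwise, while mixing, to 1 mL of 1 mg/mL ConA in 20 mM HEPES, pH 7.2. Spin the ConA beforehand, since its aggregates seed clumps. Rotate for two hours, quench with 50 mM Tris for 15 minutes, and wash three times.

Store at 4 °C in HEPES-buffered saline with 1 mg/mL BSA, 0.02% azide and 0.1 mM each of calcium and manganese chloride. ConA needs both metals, so avoid EDTA and phosphate. The beads should last a week. Wash an aliquot before use, and work without serum, whose glycoproteins block binding.

Inspect a drop after each step. If clumps appear during activation, halve the EDC, and if they appear during coupling, dilute the beads further. Should they persist, switch to streptavidin beads added to a large excess of biotinylated ConA.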